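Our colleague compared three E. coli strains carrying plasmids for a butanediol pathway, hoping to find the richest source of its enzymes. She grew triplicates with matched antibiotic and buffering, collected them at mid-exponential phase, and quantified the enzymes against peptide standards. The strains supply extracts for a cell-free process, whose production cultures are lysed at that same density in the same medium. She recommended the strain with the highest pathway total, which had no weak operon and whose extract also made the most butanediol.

A mid-exponential harvest is standard, and its weakness is that it misses later divergence, including plasmid expression that fades despite selection. When cells must keep producing after growth, a single sample is better taken on entry to stationary phase. These production cultures, however, are lysed at the very density she sampled, so they never reach the stage in question. Her measurements describe the material the process will use. The conditions were matched, each operon was checked, and product output agrees with the ranking. Go ahead with the strain she chose.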